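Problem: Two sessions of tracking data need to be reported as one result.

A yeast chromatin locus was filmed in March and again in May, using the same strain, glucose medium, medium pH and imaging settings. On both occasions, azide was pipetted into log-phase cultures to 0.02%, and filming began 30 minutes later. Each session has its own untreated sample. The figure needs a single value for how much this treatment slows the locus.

The usual approach is to average replicates sharing a dose, which misleads if some cells received azide directly and others after a sugar-free wash. Washing roughly halves the slowing, perhaps by limiting cytosolic acidification. Here, both sessions used direct addition under matching conditions, so that difference is absent and averaging is appropriate. Calculate 1 − K(treated)/K(untreated) for each culture, using the effective diffusion coefficient K and that session's control. Plot the individual values with their mean, and state in the legend how the azide was added.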